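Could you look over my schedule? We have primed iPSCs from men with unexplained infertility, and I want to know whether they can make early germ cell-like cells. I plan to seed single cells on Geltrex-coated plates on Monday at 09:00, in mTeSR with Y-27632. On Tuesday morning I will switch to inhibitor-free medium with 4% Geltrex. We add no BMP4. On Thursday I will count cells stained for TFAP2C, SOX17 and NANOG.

Move the Geltrex to Monday at 11:00. An overlay about 2 hours after seeding yields germ cell-like cells alongside amnion-like cells. Waiting until Tuesday gives epiblast-like or amniotic cysts without them, which could masquerade as a patient defect.

Mix 4% Geltrex into cold mTeSR and include 10 µM Y-27632, because the freshly seeded cells still need it. Withdraw the inhibitor on Tuesday at 09:00, and supply fresh overlay daily. Two hours is not a proven optimum, so compare day 3 counts after overlays at 2, 12 and 24 hours for each line.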